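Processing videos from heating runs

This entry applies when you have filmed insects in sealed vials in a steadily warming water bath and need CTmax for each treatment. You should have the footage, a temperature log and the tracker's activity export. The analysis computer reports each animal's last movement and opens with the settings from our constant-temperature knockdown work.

Recalibrate and validate for every assay type. Static settings can overestimate ramp CTmax even when they score static knockdown far too early, probably because false detections after coma outweigh missed twitches.

1. Film dead insects of your species throughout a ramp, because warming water may generate noise that static calibrations miss.
2. Sum activity into 15-second bins, subtract the highest dead-insect bin, and zero any negatives. This removes the measured background.
3. Plot activity against logged temperature and replay endpoints well after the collapse. One bubble raises CTmax by its delay multiplied by the ramp rate.
4. Always hand-score a subset of each assay and treatment. Automated minus manual values give the direction of bias, and a method-by-treatment test checks whether comparisons are distorted.
5. Record total distance and last midline crossing, noting animals that never cross, because these measures can uncover additional treatment effects.

Apply no stock correction. Support for the upward bias is limited, and dry arenas or better filters may behave differently. Label unchecked results as relative and possibly too high.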